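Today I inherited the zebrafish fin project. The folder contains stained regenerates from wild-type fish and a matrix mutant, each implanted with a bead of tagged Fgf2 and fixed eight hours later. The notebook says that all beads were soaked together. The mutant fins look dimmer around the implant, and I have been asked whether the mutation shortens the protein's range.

The natural first move is to mask the beads and overlay the eight-hour curves. But that assumes the mutant fin leaves its bead as full as the wild type does. If it empties the bead sooner, I could mistake wide early spread for short range.

So I will start with a thin band just inside each bead's edge, using one unsaturated exposure throughout. I will also request parallel fixations at one, two and four hours. For tissue, I will use 10 µm rings to about 200 µm, subtracting blank-bead backgrounds from both readings and keeping one common scale.

I will compare beads by genotype and time, with confidence intervals. While they match, I can attribute differences in profile area and fitted slope to the fin. Once they diverge, I must report depletion and rely on earlier samples. Dividing by what remains would overlook what was already released. With only depleted beads, I cannot separate the explanations.

I have no evidence yet that fins do this, and some mutations leave beads unaffected. The edge readings should tell me.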